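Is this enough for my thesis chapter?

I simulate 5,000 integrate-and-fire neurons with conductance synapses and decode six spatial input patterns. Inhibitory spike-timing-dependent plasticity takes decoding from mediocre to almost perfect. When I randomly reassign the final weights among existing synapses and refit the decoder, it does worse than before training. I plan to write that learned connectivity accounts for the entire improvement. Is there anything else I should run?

Yes, run a random network with your final excitation/inhibition balance. Falling below the untrained score suggests that reassignment broke something, probably by giving weak inhibition to strongly excited cells. Your improvement could still come almost entirely from having more inhibition overall.

For each synapse type, multiply mean peak conductance, including weights, by decay time and by |resting potential − reversal potential|. Divide the inhibitory product by the excitatory one to get g. Then rerun your initializer, multiply inhibitory weights by g_trained/g_initial, and leave plasticity off. Don't sample from the final histogram, as that amounts to another shuffle.

Using the same inputs, check rates, interval variability, pairwise correlations and leading principal component variance against the trained network, sweeping g to align them if necessary. Refit the decoders and report F = (trained − matched)/(trained − initial) from test accuracies, with an interval over seeds.

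If F is near zero, write that the dynamical regime suffices for this task. A reliably positive F supports a structural benefit. You are near ceiling, so also try overlapping patterns.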